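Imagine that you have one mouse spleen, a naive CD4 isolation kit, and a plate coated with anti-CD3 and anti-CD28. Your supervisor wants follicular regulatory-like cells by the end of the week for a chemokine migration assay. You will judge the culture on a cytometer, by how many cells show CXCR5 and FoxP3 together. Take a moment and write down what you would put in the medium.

Many of you will have written IL-2 for the regulatory half and IL-6 with IL-21 for the follicular half. Cross them out. Adding IL-2 pushes CXCR5 down. Adding the other pair leaves you with next to no FoxP3 after three and a half days.

What you need is TGF-β, at 5 ng/mL, and antibodies against IFN-γ and IL-4. That gets you both markers on some 40% of the cells. And the TGF-β goes in as you seed. Come back with it tomorrow and you will get FoxP3 but hardly any CXCR5.

Does it act on CXCR5 directly, or partly by quietening IL-2 signals? That question is still open. We do know that the IL-2 these cells make for themselves helps FoxP3, so don't neutralise it.

Read the plate on day 3.5, using a well without TGF-β to place your gates. Remember, too, that CXCR5 fades when TGF-β is withdrawn. So give TGF-β and the two blockers from the start, and keep the TGF-β there if you replate before your assay.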